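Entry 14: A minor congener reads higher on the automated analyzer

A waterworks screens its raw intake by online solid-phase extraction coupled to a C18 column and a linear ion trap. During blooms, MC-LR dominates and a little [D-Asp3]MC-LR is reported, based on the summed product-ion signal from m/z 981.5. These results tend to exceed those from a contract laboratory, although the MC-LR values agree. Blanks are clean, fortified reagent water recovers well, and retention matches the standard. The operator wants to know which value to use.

Possible cause: The peak may include dmAdda variants, isomers missing an Adda backbone methyl that can accompany MC-LR and coelute with [D-Asp3]MC-LR. Summing products counts them all. Switching to the generic 135.1 and 213.1 ions would not help, because the variants produce those too. Fortified reagent water lacks the interferents and passes regardless.

Remedy: Reprocess the stored 981.5 spectra, quantifying on 539.3 and qualifying on 375.2, with 599.4 as backup confirmation. These fragments distinguish the position of demethylation. Recalibrate with authentic standard and reset quantitation limits for the smaller signals, loading more sample if necessary. Ensure that [Dha7]MC-LR, which shares 539.3 and elutes around MC-LR, remains separated after online loading.

Verification: In real intake water, look beneath the peak for coincident 553.3, 361.2 and 585.3, the variants' counterparts shifted by 14 Da. Use the 539.3 concentration if the 375.2 concentration agrees, and ask which ions the contractor used. Relabel earlier results as summed isomers.

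Caution: How commonly these variants occur is unclear, and their assignments are unconfirmed by standards. Validate fragments and elution order on your analyzer.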